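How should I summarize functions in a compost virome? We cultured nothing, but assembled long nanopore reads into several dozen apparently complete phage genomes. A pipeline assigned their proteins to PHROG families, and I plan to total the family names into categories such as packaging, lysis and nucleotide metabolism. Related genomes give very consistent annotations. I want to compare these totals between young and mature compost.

Verify the names before adding them up. A misnamed family moves all its members into the wrong category, with excellent scores and perfect consistency across genomes. For example, the September 2021 release calls phrog_800 "terminase small subunit", although in Kuttervirus it lies far from the terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Your totals would count that probable kinase under packaging.

1. Confirm family assignments. Build profiles with HHblits against UniRef30, compare them with PHROG, and accept probabilities of at least 80% with E-values no greater than 1e-4.

2. Within each genome, flag repeats of roles that normally occur once. For small terminase subunits, the copy adjoining the large subunit is the better candidate.

3. Run all profiles against pdb70, including those with confident names. This matters most, because searching only hypothetical proteins leaves wrong names untouched. Consider hits above 80% probability and below an E-value of 1e-3, and do not transfer a whole function from one small domain.

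4. Examine the flanking genes, which your long assemblies preserve, and decide which proposed function suits their pathway.

5. When the structural hits and neighbors point to the same alternative, replace the name regardless of the family score. Log the original label, release and evidence. Retain names that fit, and count conflicting or uninformative cases as uncertain. Phages are mosaic, so an unexpected location is insufficient by itself.

Then confirm that related assemblies share the arrangement and that each corrected genome still has a gene for any essential role you removed. Recalculate your totals from the revised table.

These reassignments remain predictions, including the one for phrog_800. That single case gives no error rate, and later releases may differ, so check yours and compare the totals before and after curation to see whether your conclusion changes.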